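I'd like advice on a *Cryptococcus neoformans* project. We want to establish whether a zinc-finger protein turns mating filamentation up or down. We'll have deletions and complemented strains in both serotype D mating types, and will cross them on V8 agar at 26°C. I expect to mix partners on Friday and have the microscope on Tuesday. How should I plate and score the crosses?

Most people would worry first about stray mutations, but your complemented strains cover that. I would look instead at the four days between starting the response and seeing it. Given time, a fast reaction can exhaust itself while a slower one catches up, leaving little evidence of the original difference. Transfusion researchers encounter this within minutes: human cells quickly leave a mouse's bloodstream, and some probably return, so later counts disguise the initial dip.

For you, the informative period could be over by Saturday. Tuesday's plates might then suggest that the protein turns mating up when it turns it down.

Specifically, a repressor mutant can filament by about eight hours, yet its dense spots can later have thinner fringes than wild type, possibly because its pheromone response ends sooner. This hasn't held in every lab, so run ordinary spots in parallel to check.

For your main assay, coat slides thinly with V8 agar. Mix partners equally at matched counts, dilute so that interior cells are separated but wild type still filaments, and tilt to spread. Spread each parent alone too, since derepressed strains may filament unpartnered. Keep the slides moist and equally lit, and rebook the microscope for 8–9, 18 and 44 hours. Score the sparse interior: earlier onset and more filaments in the deletion indicate that the protein turns mating down.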